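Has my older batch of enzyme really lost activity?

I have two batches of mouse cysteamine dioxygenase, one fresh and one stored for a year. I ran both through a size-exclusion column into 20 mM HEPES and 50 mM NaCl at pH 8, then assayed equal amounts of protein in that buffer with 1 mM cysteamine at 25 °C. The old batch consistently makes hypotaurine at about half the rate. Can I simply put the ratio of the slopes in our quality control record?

Best answer: Yes, the ratio is the right measure here.

Comparisons of this enzyme can mislead when the reactions contain different amounts of glycerol, for example after adding a large volume of freezer stock. Concentrated glycerol activates ferrous mouse ADO toward cysteamine, by around sevenfold in kcat/KM at 55%, probably by promoting productive two-point binding to the iron. Additives such as sucrose push the rate the other way.

Your size-exclusion step removed small storage additives and put both batches in the same buffer. There is no solvent difference left to explain the gap, so carry on with the standard calculation.

1. Convert the signals to hypotaurine concentrations using standards made in your assay buffer.
2. Subtract an enzyme-free control prepared with the same fresh cysteamine solution.
3. Fit a line to the early part of each time course, preferably before a tenth of the substrate is consumed and while oxygen is still plentiful.
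4. Multiply each slope by the reaction volume and divide by the mass of protein to obtain specific activity.
5. Check that halving the enzyme roughly halves the rate, which shows that the assay is in its proportional range.
6. Divide the old batch's mean specific activity by that of the fresh batch, and give an uncertainty based on your replicate reactions.
7. Record the buffer, temperature and substrate concentration alongside the ratio.

You can then state that the old batch has about half the specific activity under these conditions. To say that it lost this activity during storage, you would also need its original value, since batches can differ from the outset. If you want to find the cause, measuring ferrous iron per protein is a sensible next step, because protein with missing or oxidized iron adds mass without contributing normal turnover.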